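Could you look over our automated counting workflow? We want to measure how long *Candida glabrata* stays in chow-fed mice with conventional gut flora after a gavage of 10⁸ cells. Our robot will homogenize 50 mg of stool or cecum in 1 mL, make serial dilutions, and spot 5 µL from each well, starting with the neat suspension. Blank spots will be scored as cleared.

Your 5 µL spot puts the detection limit at 4,000 CFU/g. Without antibiotics, three-week cecal carriage can sit near 1,000, so colonized mice would often score as cleared. Boosting counts with drugs would sacrifice your conventional flora.

Keep the water plain and spread 100 µL of neat homogenate on whole chromogenic plates, lowering the limit to 200 CFU/g. Some labs see persistence while others see true loss within two weeks, so be ready for either. Follow a few cages this way through day 21, including ceca, before scheduling the main run.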